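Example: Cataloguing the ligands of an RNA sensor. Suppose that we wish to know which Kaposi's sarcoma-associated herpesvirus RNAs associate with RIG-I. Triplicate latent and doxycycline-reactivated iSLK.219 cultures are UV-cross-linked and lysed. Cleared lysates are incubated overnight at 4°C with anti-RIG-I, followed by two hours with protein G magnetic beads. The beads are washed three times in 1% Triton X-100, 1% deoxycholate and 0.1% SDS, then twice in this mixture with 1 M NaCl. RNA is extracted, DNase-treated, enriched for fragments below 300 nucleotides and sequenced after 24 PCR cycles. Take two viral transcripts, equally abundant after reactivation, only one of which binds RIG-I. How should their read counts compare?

The telling detail is the wash in 1 M NaCl with three detergents. Viral RNAs are plentiful after reactivation, and some will stick to the beads or antibody, so we might worry that a non-ligand could pass for a ligand. However, high salt disrupts electrostatic sticking, and the detergents loosen hydrophobic contacts and strip off associated proteins. RNA cross-linked to RIG-I is covalently attached and stays with it.

Some background will survive, and 24 PCR cycles will make it visible. To erase the difference, though, the unbound transcript would have to stick about as efficiently as its partner is specifically captured, which is unlikely after five stringent washes. Nor can abundance favour it, since the two are equally plentiful and should contribute broadly similar background.

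The bound transcript should therefore give clearly more reads across the reactivated replicates, probably concentrated around the regions that RIG-I contacts. The unbound transcript should give a low, usually nonzero count. The exact ratio will depend on occupancy and cross-linking efficiency.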